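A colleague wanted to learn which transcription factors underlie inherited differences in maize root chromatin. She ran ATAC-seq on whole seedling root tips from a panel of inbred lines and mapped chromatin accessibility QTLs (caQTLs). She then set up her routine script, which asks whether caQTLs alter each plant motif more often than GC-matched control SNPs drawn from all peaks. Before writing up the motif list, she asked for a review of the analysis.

Comparing all caQTLs with genome-wide controls is standard, but it favors factors active throughout the root. An endodermal factor affects few peaks, so unrelated caQTLs and idle motif matches dilute its signal. GC matching cannot repair that.

She should test each cell type's regions separately. Single-cell ATAC data from root tips of the same age can define them, even from another line. Within each region set, she should compare caQTLs with tested, non-associated SNPs from that same set. Keeping genome-wide controls would mistake ordinary endodermal motif content for a genetic effect.

She should score both alleles, call a motif altered when the scores differ by more than a cutoff (try 2 and nearby values), and run Fisher's exact test, correcting across all motifs and sets. Her existing test stays in to capture broad factors.

Evidence for the gain is limited to one animal tissue, so she should compare both lists and check that each new hit's regions are preferentially open in cells expressing a candidate factor.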